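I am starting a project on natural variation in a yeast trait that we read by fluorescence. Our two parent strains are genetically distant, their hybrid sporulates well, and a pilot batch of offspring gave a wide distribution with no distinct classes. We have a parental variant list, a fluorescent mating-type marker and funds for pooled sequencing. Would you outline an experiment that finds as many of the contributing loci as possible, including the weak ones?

Your most important investment is to reach three meioses before any selection on the trait. Each parent probably carries both increasing and decreasing alleles. After a single meiosis, close neighbors usually remain joined and can mask each other, however hard you sort. Two more meioses nearly double the visible effect of a tight, evenly opposed pair and help resolve its members.

1. Sporulate the hybrid and isolate the spores.
2. Let them mate randomly in bulk, then sporulate the diploids. Do this twice. Keep the populations large and unselected, since early selection could remove useful alleles along with their neighbors.
3. Use your marker to gather more than a million haploids of one mating type.
4. Sort about 100,000 cells from each of the top and bottom 5% of size-corrected fluorescence.
5. Regrow for about 20 hours and re-sort each pool in the same direction, twice. If the schedule slips, cut this step before cutting step 2, because it mostly strengthens signals that are already exposed.
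6. Sequence both pools, along with controls taken before and after a sort that disregards fluorescence.
7. At every variant, compute G = 2Σ O ln(O/E), using observed counts and those expected under independence in the allele-by-pool table. Attach the sign of the frequency difference to keep opposing neighbors distinct.
8. Smooth with a tricube kernel over roughly 40 kb and call local maxima and minima.
9. Estimate the false discovery rate as control peaks divided by experimental peaks. Try absolute thresholds of 5 and 10, and choose using your own estimate.
10. Run an independent replicate and compare its overlap with that of permuted peak positions, since crowded maps often overlap by chance.

The evidence is narrow, other labs' results are mixed, and three meioses may not be optimal. Check the benefit by mapping a one-meiosis population alongside. Expect less improvement if a few large, unlinked loci dominate.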